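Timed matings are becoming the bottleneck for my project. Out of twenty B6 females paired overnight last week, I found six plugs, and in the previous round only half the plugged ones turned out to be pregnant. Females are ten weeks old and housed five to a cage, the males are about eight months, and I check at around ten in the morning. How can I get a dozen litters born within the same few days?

Your best gain will come from priming the females and pairing more of them. Six plugs from twenty in one night is normal for unstaged mice, and group housing tends to suppress cycling.

Put soiled male bedding in their cages three days before pairing, so that many reach oestrus together. Choose females with a swollen, pink, moist vaginal opening, and add one or two to each singly housed male's cage late in the afternoon. Repeat for three nights, which still keeps births close together.

Half of plugged females conceiving is on the low side, and the males are my first suspect. Eight months is getting old for reliable B6 studs, so track pregnancies by male and replace poor performers with proven ones aged three to five months. Check plugs at seven or eight, since they can fall out by ten, and keep plugged females quiet and away from unfamiliar males.

For twelve litters, aim for about twenty to twenty four plugs, which means starting with around forty females, allowing for lost first litters. Weigh everyone at pairing and again ten days later, including those without plugs. A gain of about 2 grams or more usually means pregnancy.

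If you lack the males or space, order timed pregnant females with a few spares, provided shipping stress will not compromise your experiment.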